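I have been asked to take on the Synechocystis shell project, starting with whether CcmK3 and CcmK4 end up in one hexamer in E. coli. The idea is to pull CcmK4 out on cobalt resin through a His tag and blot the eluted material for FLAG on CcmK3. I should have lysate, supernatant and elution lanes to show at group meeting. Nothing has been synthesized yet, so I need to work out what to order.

My habit would be to tag both C-termini, but here that costs bait and dims the partner band. I could end up telling everyone that the proteins barely mix when they do co-assemble. Tagging both N-termini also loses signal. What works is His4 at the start of CcmK4 and FLAG at the end of CcmK3. I'll need CcmK4 paired with itself for comparison, and I'll check the eluted bait before judging any band. CcmK3 should show up intensely, if less so than that control. I'm ordering His4-CcmK4 with CcmK3-FLAG, plus the control plasmid.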